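When stress removes the signal by which cells are detected, an assay overlooks the cells that respond. Mouse blood stem cells, for example, turn down the surface protein CD201 within hours of an inflammatory challenge. Counts requiring it show depletion although the population is stable, however many mice are examined.

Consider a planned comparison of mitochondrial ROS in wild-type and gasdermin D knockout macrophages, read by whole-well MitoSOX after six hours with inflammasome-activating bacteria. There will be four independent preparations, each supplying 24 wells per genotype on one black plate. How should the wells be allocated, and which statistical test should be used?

Again the stimulus removes responders from view, an error that replication cannot average away. Rupture corresponds to CD201 loss, and it falls mainly on wild type. Extra replicates could simply lend precision to a false finding of no difference. Unlike the stem cells, though, these cells are physically lost, so wells must be spent on preserving them.

Divide each genotype into four sets of six wells: uninfected and infected, each with and without 5 mM glycine. Glycine suppresses rupture while gasdermin pores stay active. Supply it one hour before infection and at every medium change. Reserve wells in each set for full lysis, and verify that glycine equalises percentage lactate dehydrogenase release between genotypes. Normalise blank-subtracted fluorescence to the matching uninfected set. With preparations as replicates, use the genotype-by-glycine interaction in a two-way ANOVA to test whether protection exposes higher wild-type ROS.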